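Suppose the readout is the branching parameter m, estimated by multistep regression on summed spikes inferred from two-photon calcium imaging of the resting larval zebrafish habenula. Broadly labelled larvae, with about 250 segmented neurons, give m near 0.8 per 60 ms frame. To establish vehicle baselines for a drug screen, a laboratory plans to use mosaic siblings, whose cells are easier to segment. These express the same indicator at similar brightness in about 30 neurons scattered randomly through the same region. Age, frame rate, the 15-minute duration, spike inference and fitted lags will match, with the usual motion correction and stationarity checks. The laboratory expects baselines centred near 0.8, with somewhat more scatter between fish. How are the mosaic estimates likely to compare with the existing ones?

The expectation has a sound starting point. In a branching process, randomly subsampling spikes reduces the autocorrelation at all nonzero lags by a common factor. Multistep regression absorbs that factor into its amplitude and recovers m from the decay, so 30 scattered neurons are not inherently too few. Duration is also adequate: m of 0.8 implies a decay time of about 270 ms, and 15 minutes spans over 3,000 such intervals. Matching age, brightness and acquisition removes the obvious differences between groups.

However, the regression receives spikes inferred from fluorescence, and the invariance holds only if the errors in that signal add no temporal structure of their own. Errors independent between frames merely lower the amplitude. At 60 ms per frame, the indicator's response spans many frames, and inference can spread one event over neighbouring frames or leave part of its tail. Each cell then carries its own autocorrelation at the fitted lags, as it also would from intrinsic bursting. Motion correction and stationarity checks remove neither.

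It might seem that identical processing makes this bias identical, but the summed signal contains two terms that scale differently. The within-cell term grows with the number of neurons, while the shared term grows with the number of pairs. Going from 250 to 30 cells increases the relative weight of the within-cell term more than eightfold. For illustration, with a mean pairwise correlation of 0.02, shared activity supplies about 83% of the variance at 250 cells but only 37% at 30. Unless the two terms decay alike, or the shared one dominates even at 30 cells, the fitted m will move, and adding fish will not average the shift away.

The direction depends on the within-cell timescale. Reasonably effective deconvolution should leave errors correlated over only a few frames, which would steepen the early decay and lower m. Uncorrected indicator tails lasting beyond 270 ms could instead raise it.

I would therefore expect the mosaic estimates to be systematically shifted, more likely below 0.8, as well as more scattered, without any difference in the circuit. Before adopting a baseline, the laboratory should repeatedly draw 30 random neurons from each existing recording, rerun the same fit, and use that distribution as its expectation for the mosaics.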